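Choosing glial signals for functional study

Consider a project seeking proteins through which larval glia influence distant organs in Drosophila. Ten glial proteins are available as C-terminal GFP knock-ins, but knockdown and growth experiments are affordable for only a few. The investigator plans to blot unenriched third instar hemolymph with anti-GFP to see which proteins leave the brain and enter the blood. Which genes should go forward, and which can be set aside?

The shortlist depends on what an empty lane means. These blots miss many circulating proteins, on the order of half or more, so a blank doesn't establish that a protein stays in the brain.

Before ranking genes, blot several known circulating proteins with the same tag and load, using untagged larvae to identify background. Count how many lack their expected band. If almost none do, blank candidates can move down the list. If many do, advance the visible candidates, and assay the others independently before setting any aside.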